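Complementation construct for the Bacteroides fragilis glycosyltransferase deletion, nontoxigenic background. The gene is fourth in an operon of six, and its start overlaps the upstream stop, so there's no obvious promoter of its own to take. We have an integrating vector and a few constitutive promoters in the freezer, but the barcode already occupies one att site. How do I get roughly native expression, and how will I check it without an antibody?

I'd fuse the operon's own promoter to the gene and integrate it in single copy. Take roughly 300 to 500 bp upstream of the first gene, including its ribosome binding site, and put your coding sequence at that gene's start codon. The overlap suggests translational coupling, so your gene's own ribosome binding site may work poorly alone. If this is a capsule locus, check whether the promoter is invertible, and if so clone it in the on orientation without the inverted repeats.

Check which integrase your vector uses. NBU2 vectors can often use either of two serine tRNA sites, so confirm by PCR that your strain has one free, and use a different resistance marker. Verify the junctions and barcode afterward, since shared backbones can recombine. Put empty vector into both parent and mutant.

Without an antibody, use RT-qPCR to compare the gene's transcript with the parent's at the same growth phase. Include genes five and six, because the deletion may be polar. For protein, you'd need the same small tag on both the native and complementing copies, but phenotypic rescue with transcript within a few fold is usually enough.

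If expression is off, try your weakest and a moderate constitutive promoter. If no site is free or dosage proves critical, restore the gene at its original locus with a silent marker.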